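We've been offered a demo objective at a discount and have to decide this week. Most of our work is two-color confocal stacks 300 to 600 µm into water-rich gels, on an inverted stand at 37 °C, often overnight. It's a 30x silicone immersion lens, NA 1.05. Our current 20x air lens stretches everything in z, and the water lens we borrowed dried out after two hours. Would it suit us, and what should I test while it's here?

Probably not, unless it proves itself at 600 µm. Silicone oil won't dry overnight, but its index is about 1.40 against your gels' 1.33 to 1.34, and the collar may not correct that much mismatch at depth. I'd prefer a long working distance water lens with a nonevaporating, water-matched fluid such as Immersol W, or a water dispenser. Silicone wins if your samples are cell-dense or tolerate index matching with iodixanol.

Borrow the water lens again and compare them:

1. Confirm that you can reach your deepest plane in your usual dish. Working distance should be about 0.8 mm.
2. Image 0.2 µm multicolor beads in your gel over #1.5 glass at 37 °C. Optimize the collar at 450 µm, then measure axial width, brightness and color offset at 300, 450 and 600 µm without readjusting.
3. Check the z scale against a known spacer. With silicone, expect distances to read about 5% too long, which is correctable.
4. Run a real sample overnight with all your stage positions, after an hour's warmup, watching for drift and loss of immersion contact.
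5. Check that the field is big enough, since you'll get under half the area of your 20x.

Buy it if one collar setting resolves your smallest features throughout the stack and it comes close to the water lens.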